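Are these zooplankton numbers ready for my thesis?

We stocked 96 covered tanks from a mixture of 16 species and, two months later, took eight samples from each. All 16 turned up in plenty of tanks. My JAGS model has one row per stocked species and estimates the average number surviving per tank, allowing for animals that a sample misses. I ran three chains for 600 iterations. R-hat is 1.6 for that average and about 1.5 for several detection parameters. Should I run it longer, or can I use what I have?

Using this output would mean quoting a mean and interval from chains that do not yet agree. Run it longer.

There is a case where excellent sampling goes with terrible richness R-hat and extra iterations may not help. It occurs when a JAGS model is padded with never-observed species under a Beta(0.001, 1) inclusion prior, and virtually none were really missed. The indicators deciding whether those species belong then change very slowly. Your model has only the 16 stocked species, so membership is known and those indicators do not exist. Your R-hat carries its everyday meaning, and 600 iterations is very short.

Let adaptation finish, discard a few thousand iterations as burn-in, and try 20,000 more per chain from dispersed starting values. Check that the traces overlap, that R-hat is below 1.1 and preferably near 1.01, and that effective sample sizes reach at least several hundred. Do this for both the average and the underlying parameters. If disagreement persists, review your priors and parameterization. Once the checks pass, report mean species per tank with its credible interval.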